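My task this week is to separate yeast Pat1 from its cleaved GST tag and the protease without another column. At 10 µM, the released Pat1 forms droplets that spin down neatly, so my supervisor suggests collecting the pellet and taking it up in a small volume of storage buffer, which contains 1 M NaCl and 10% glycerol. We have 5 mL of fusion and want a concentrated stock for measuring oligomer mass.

Before committing the batch, I must show that a fresh trial pellet redissolves, and arginine is what I should try. Pat1 condensates hold together in salt and glycerol, so storage buffer would probably give me a suspension that the next spin strips out. Adding extra buffer is little help with a protein that condenses at under 1 µM.

I will pellet identical small digests within an hour of droplets appearing, then resuspend them in 0, 50, 100, 250, 500 or 750 mM arginine at pH 7.5, with storage buffer as a comparator. I will use my intended final concentration, since a denser stock may demand more. Microscopy comes next, then a second spin. The lowest dose leaving the supernatant's Pat1 band almost as strong as an equal unspun loading wins. Preparative recovery is unproven, so I need that gel.

For the batch, I will cleave, pellet promptly, rinse briefly and resuspend immediately. Tomorrow the same pellet would need more arginine. I will clarify, save every fraction, and check mass and aggregates that day against never-condensed fusion.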